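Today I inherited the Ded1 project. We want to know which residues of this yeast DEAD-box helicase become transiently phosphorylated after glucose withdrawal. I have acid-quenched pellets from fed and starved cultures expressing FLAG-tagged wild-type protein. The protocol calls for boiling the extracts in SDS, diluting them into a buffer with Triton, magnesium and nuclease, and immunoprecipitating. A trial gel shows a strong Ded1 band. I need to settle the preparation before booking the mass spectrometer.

If I were chasing partners in a native extract, ATP turnover could release them, and I would try EDTA alongside magnesium and nucleotide. But these extracts are boiled in SDS, and the phosphates I want are covalently attached to Ded1 itself. There is no complex to preserve. I'll use the protocol as written, with phosphatase inhibitors, then excise the band and digest it. I'll normalize each phosphopeptide to total Ded1, check the confidence of its site assignment, and compare fed with starved cultures across biological replicates.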